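Dear Ines,

Repetition says nothing about a choice that all the repeats share. Women adjusting men's faces for attractiveness prefer some slimming in frontal photographs, and fresh raters agree. Yet with 3D heads shown from two angles the preference vanishes, and nobody knows why.

Likewise, MRI can estimate nerve fibre radius from either the mean or the variance of its signal across directions. Each estimate repeats well, but the two can disagree, possibly because the model omits neighbouring support cells. Now to your plan.

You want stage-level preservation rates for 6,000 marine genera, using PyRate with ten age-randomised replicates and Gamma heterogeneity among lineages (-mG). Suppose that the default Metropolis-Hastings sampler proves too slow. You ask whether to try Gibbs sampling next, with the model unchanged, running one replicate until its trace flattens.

Every sample would descend from one start, and a chain's steadiness describes only where it has been. Like one image format or one MRI estimator, it could give you a precise answer, too high or too low, that an alternative would contradict.

On large datasets, Gibbs sampling with -mG can converge falsely, probably through poor mixing, so that stable replicates give very different preservation rates. Unlike the face researchers, you have a known way to restore agreement: without -mG, the two samplers give almost identical estimates. Try Gibbs without it, and state that lineage differences are ignored. Start with 10 million iterations and 10% burn-in, extend until every effective sample size exceeds 200, and overlay all ten replicates' rates before pooling.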